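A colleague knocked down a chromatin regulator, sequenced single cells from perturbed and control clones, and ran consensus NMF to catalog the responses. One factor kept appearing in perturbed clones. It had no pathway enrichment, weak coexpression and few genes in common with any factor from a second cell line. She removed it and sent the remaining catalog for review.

This catalog could omit the commonest response, which may be cells becoming different from one another. Restore the factor. Measure similarity among its high-usage cells, and correlate clone-level usage with within-clone dispersion. Compare both with factors refitted after shuffling each gene independently across cells. Unusually low similarity and high correlation suggest a variability axis, provided they survive depth matching and hold within perturbed clones. Seek independent support from ATAC peak entropy before adopting that label. Apply the same tests to the second line, where different genes could carry the same behavior.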